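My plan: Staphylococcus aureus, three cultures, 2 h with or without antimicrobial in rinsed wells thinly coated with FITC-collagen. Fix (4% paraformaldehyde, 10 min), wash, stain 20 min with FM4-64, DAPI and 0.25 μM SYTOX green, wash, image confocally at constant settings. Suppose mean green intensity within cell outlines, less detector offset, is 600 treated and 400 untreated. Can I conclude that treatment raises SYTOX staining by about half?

The first thing to check is what else is green inside those outlines. FITC and SYTOX green both excite at 488 nm and emit near 520 nm, so ordinary filters cannot separate them. Your cocci are about 1 µm across and sit directly on the collagen, while a confocal section is roughly 0.6 to 1 µm thick. Even a thin coat therefore contributes, and neither rinsing nor subtracting detector offset removes it.

That contribution needn't be dominant to matter. If FITC supplies 200 units in both groups, SYTOX has gone from 200 to 400, a doubling. It may also differ between groups, because S. aureus can bind collagen and secretes proteases. If untreated cells remove more label than inhibited cells do, some or all of the difference could arise without any change in SYTOX. DNA-bound SYTOX is bright and might swamp the coat, but these numbers don't show that.

You also fix before staining. Paraformaldehyde can itself let SYTOX into cells, so even a real increase would not cleanly measure membrane damage caused by the antimicrobial.

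So no, you can conclude only that total green fluorescence within the outlines is 50% higher. To get the SYTOX change, run treated and untreated coated wells with everything except SYTOX, and subtract each from its stained counterpart. Better still, use unlabelled collagen, and if membrane damage is the question, stain and image unfixed cells alongside a killed control.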